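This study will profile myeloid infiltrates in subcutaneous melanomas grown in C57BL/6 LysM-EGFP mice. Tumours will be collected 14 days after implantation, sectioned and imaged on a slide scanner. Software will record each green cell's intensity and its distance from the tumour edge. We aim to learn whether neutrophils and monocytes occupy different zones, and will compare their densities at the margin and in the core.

Before any cell is named from its intensity, we will test whether EGFP distinguishes antibody-defined subsets in these tumours. Neutrophils are bright and monocytes intermediate in the resting spleen of this strain, yet the distinction is lost there during established systemic Listeria infection. Tumours may or may not have a similar effect. If they do, a borrowed threshold would assign one subset's location to the other.

**Validation samples.** We will prepare tumour and spleen suspensions from about three mice on day 14, using the study's implantation dose. Spleens from about three tumour-free mice will provide the resting reference.

**Independent identification.** The panel will cover viability, CD11b, Ly6C and Ly6G. We will use clone 1A8, since the broader binding of RB6-8C5 could make the subsets seem more alike. With EGFP hidden, live CD11b-positive cells will be gated into Ly6G-positive neutrophils and Ly6C-high, Ly6G-negative monocytes. We will also inspect the remaining green cells, because macrophages can express this reporter.

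**Comparison.** EGFP histograms will be overlaid for each animal. Acquisition settings will be the same throughout and will avoid saturation.

**Decision rule.** If the subsets separate in both the reference and tumour samples, we will derive a tumour-specific threshold. We will then confirm it on the scanner using antibody-stained sections, because cytometer values do not transfer directly to images. Failure at either stage will rule out classification by intensity.

**Reporting.** Densities will be calculated as cells per square millimetre in each zone, with the mouse as the unit of analysis. Without a validated threshold, EGFP-only counts will appear as myelomonocytic cells and will support no claim about either subset.

We will reserve adjacent sections from every tumour and, if validation fails, make the margin-to-core comparison on those sections with subset antibodies.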